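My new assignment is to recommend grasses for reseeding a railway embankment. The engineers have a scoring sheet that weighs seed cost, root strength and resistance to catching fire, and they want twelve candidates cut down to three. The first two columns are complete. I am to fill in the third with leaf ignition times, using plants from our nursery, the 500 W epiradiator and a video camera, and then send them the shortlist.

The shortlist will reflect fire only if my times can separate the candidates. If I simply tip leaves onto the disc, they may all light instantly. The column would then hold noise from my hand movements, and rescaling it into scores would make that noise look meaningful. Repeating runs or filming faster would hardly help, so I must slow the heating first.

I will rig a 2-mm wire mesh about 1 cm over the disc to carry the leaves. With nothing on it, my thermocouple should read 370–400 °C there, in an even vertical airflow of 0.1 m/s. That ought to give me something like 1–4 s to measure. Each portion will be 0.2 g in 2-cm lengths, enough to ignite without making a tall heap.

These values are not widely verified, so I need a pilot. My finest dry leaves must sit for many frames after placement, and my thickest moist ones must still flame. Instant ignition means the mesh goes higher, and mere smouldering means it goes lower. After that it stays put, and the pilot variance tells me how many plants to use. At 25 frames per second, each delay is the frame count from placement to flame divided by 25.

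I also do not want to recommend a grass just because it was recently watered. Very moist leaves can take several times as long to light. For every plant I will test fresh leaves, kept sealed for 48 hours at most, and leaves dried at 70 °C for 48 hours or more. I will record moisture as (fresh mass − dry mass)/dry mass, and subtract dry delay from fresh delay to see its effect.

Before scoring, I will look for times stacked against my timing limit and treat indistinguishable candidates as tied. I cannot fill gaps from the literature unless sample position, temperature and ignition source agree with mine. The shortlist will stay provisional until we burn whole plants, since leaf delay does not tell me how long or fiercely they burn.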